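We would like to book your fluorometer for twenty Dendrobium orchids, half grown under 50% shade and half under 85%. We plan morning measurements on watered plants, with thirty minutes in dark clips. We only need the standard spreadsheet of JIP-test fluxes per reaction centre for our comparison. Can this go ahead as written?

That spreadsheet imposes one untested description on two populations, so their departures from it become errors in the estimates. Assuming that patients' blood profiles carry over between clinics probably distorts dengue prevalence estimates in a comparable way.

Here, both groups are declared to have unconnected photosystems. Connectivity makes fluxes read low, and deeper shade probably increases it, potentially inventing or reversing your treatment effect.

Please also request readings at 50, 100 and 300 µs, 2 ms (FJ) and maximum. For every trace, we will calculate curvature as C = (WE−W)/[VJ×W×(1−WE)], using VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5). We will supply fluxes multiplied by 1 + C beside the standard ones. Test both, and flag disagreements as model-dependent.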